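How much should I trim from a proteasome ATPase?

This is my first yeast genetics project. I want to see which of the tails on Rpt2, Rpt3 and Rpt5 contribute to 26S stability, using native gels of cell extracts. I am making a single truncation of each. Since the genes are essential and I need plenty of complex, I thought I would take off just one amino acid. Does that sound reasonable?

Take off three, meaning the full HbYX motif. Each of those strains is viable and yields enough 26S, so the gentler cut only risks an ambiguous negative. To expose weak binding, add the chaperone Nas6 (0, 0.1 and 1 µM) to extracts containing ATP, include wild type, and blot for release of regulatory particle from doubly capped proteasomes. One missing residue makes Rpt3 and Rpt5 mutants sensitive, but Rpt2 requires the full deletion and still reacts less strongly. With your present design, you would probably overlook a tail that does contribute.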